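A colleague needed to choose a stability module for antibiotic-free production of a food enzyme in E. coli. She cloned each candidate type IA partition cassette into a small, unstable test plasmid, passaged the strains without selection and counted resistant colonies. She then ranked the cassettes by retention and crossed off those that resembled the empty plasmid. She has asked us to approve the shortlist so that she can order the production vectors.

The order should wait, because this ranking may discard good cassettes. Type IA ParB spreads outward from parS and can silence a small plasmid's replication or selection genes. Each score therefore mixes partition activity with possible harm to the test vector.

Rebuild the candidates with a symmetric, high-affinity lac operator at either end of the full operon and parS, keeping all backbone functions beyond the operators. Most importantly, use a backbone carrying lacIq. The barrier is LacI bound to DNA, and supplying enough can decide whether most cells lose the plasmid or most keep it. A repeat with operators alone could reject the same candidates again.

Grow three independent cultures per construct without antibiotic or lac inducers. At 0, 20 and 40 generations, divide plasmid-bearing colonies by all colonies on nonselective plates, and rank against the empty lacIq vector. Include versions lacking lacIq and check copy number by qPCR, since the barrier is not established for every cassette. Then draw up the shortlist, and confirm retention in the actual production vector and strain.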